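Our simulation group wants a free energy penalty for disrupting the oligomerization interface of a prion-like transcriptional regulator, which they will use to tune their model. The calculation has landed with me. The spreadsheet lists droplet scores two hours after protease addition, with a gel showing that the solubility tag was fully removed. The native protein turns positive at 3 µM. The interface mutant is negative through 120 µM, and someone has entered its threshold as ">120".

I would calculate ΔΔG ≈ RT ln(mutant threshold/native threshold), so everything hangs on that ">120". I cannot justify it. With its interactions weakened, a protein like this may show nothing for 10 to 12 hours after cleavage and then form droplets in the very wells scored negative. Using 120, even as a bound, could build a delay into the model as though it were an energy. I will tell the group that the penalty is currently undetermined.

First I will ask whether the plate is still sealed and can be rescored. Failing that, I need fresh series, with the tagged mutant concentrated enough to reach 300 µM if possible, sealed at protease addition and held at one temperature. Both proteins get scored together after a minimum of 12 hours, then at 24, and later if the boundary is still sliding. Fibrils and aggregates will not count.

Overnight incubation is not known to guarantee equilibrium, which a free energy requires. Before sending a number, I will check that supernatant concentrations in droplet-containing samples are steady and independent of total protein. Until then I can offer only a ratio of apparent thresholds.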